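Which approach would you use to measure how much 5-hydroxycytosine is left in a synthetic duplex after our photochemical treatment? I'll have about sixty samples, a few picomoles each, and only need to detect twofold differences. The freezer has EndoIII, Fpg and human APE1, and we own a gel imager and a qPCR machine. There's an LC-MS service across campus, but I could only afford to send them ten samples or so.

I'd digest with EndoIII, quantify cleavage on a denaturing gel and use LC-MS to validate a few samples. EndoIII cuts at 5-hydroxycytosine, so the cleaved fraction tracks what remains, and twofold differences are easy to see. Fpg and APE1 are less suitable for this lesion.

Digest 1 pmol of duplex in 10 µl of the supplied buffer for an hour at 37°C. Start with about 10 units, and confirm on untreated duplex that more enzyme gives no more cleavage. Stop with an equal volume of formamide and EDTA, heat for three minutes at 95°C and run on 15 to 20% urea PAGE. Sixty samples with their no-enzyme partners should take two or three days.

A fluorescent end label gives the cleanest numbers, but it could bleach or sensitise damage during irradiation. For unlabelled DNA, stain with SYBR Gold and calibrate with mixtures containing 0, 12.5, 25, 50 and 100% lesion duplex, since short fragments stain weakly. Subtract the no-enzyme cleavage and normalise to untreated duplex. Include a lesion-free duplex given the same photochemical treatment to reveal new damage, and remove any photosensitiser before digestion.

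The main catch is that EndoIII also cuts several possible products, including 5-hydroxyuracil and uracil glycol, so the lesion could be converted without any loss of cleavage. That is the best use of your ten LC-MS runs. Before processing all sixty, send duplicates of untreated, partly treated and heavily treated material, and keep four runs for surprises. Ask the service how much they need, as you may have to scale up those reactions, and request enzymatic digestion to nucleosides because acid hydrolysis can alter the lesion.

If the methods agree, run the rest on gels. If they disagree, pool replicates and use LC-MS for the key conditions. I'd choose qPCR after EndoIII digestion only if gel sensitivity is limiting and the duplex is at least 60 to 70 base pairs long, since twofold is just one cycle.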